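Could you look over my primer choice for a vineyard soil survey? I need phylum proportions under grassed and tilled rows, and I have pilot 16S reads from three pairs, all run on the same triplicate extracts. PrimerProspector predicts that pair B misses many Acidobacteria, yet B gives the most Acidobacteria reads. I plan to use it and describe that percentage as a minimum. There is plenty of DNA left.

Calling that percentage a minimum could get the error backwards. A poorly covered phylum becomes overrepresented whenever its local members amplify better than the sample average.

Use the leftover DNA for qPCR of Acidobacteria, the other dominant groups, and all bacteria. For every pair, divide each group's read fraction by its fraction of total qPCR copies. Favor ratios near 1, treating departures beyond replicate noise in either direction seriously. Also rescore with unweighted mismatch counts, which might fit your reads better. Since qPCR has biases too, check consequential conflicts with shotgun sequencing.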